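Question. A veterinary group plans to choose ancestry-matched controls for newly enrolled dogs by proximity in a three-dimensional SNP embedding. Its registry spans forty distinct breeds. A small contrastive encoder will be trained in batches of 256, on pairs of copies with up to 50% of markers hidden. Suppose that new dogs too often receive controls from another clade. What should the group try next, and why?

Model answer. The paired copies can lack information, but they can never contradict each other. Under those conditions a learner can probably match them through an exact pattern peculiar to the individual. It is under little pressure to treat similar but conflicting records as close.

Here the pattern is a dog's visible genotypes, while a suitable control is a different dog that disagrees at many of them. Poor matches could therefore be wrongly blamed on a thin registry. The tempting next move, hiding up to 99% of markers, does not help. In this kind of setting, masking alone produces about four times the held-out clade error of allele flipping, although the fingerprint account of why remains unproven.

The group should make unmarked one-allele changes its principal augmentation. For each view, it should draw a rate uniformly from roughly zero to 0.99, then convert selected homozygotes to heterozygotes, and selected heterozygotes to either homozygote with equal odds. These rates need not be biologically plausible. Masking can follow as an addition, with a separate rate. Over several seeds, the group should compare old and new encoders by classifying held-out dogs from their three nearest training neighbors. Cross-clade assignments should fall, and a gain clearly above one percentage point would justify switching.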